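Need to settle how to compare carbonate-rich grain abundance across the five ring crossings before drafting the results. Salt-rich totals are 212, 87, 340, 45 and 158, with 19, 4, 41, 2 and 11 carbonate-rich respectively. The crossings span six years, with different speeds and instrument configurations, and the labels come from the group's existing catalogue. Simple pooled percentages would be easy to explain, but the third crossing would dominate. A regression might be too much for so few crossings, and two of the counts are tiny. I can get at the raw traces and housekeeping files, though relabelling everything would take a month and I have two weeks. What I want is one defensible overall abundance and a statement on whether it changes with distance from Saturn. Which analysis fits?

Use the pooled fraction with an interval that allows for variation between crossings, which is an intercept-only quasi-binomial model. That gives 77 of 842, or 9.1% of salt-rich grains, with a 95% interval of about 6 to 14% using t with four degrees of freedom. The third crossing supplies 40% of the grains, so also report that omitting it gives 7.2%.

The individual fractions are 9.0, 4.6, 12.1, 4.4 and 7.0%. A homogeneity test gives a chi-squared of about 7.8 (p = 0.10), so the crossings are not clearly different. Plot them against distance with Wilson intervals, which handle the tiny counts well.

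For the trend, add distance as the only predictor, report the slope with its interval, and refit leaving out each crossing in turn. Five crossings cannot separate distance from speed, configuration and date, so plot the fractions against those too. If distance tracks one of them, say that the two are confounded. If the slope's interval includes zero, write "no radial trend was detected" and state how large a change remains possible.

The main risk is that impact speed and instrument settings change how recognisable the carbonate peaks are. Spend the first week checking the housekeeping files and relabelling a subset blind to crossing and label: all 77 carbonate-rich grains, plus about 20 randomly chosen other salt-rich grains per crossing. That will expose gross inconsistencies, though not subtle ones. If carbonate is being missed in weak spectra, apply one signal threshold to every crossing and rerun the analysis. If the labels hold up, keep the catalogue and use the second week to write.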